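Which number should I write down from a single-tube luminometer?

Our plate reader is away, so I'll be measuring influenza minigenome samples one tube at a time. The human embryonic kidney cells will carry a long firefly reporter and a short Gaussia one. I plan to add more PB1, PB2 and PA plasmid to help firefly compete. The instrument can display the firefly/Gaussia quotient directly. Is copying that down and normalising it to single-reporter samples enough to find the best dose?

Best answer: No, write down both raw readings, and add nucleoprotein (NP) plasmid too. In 293T cells with WSN NP-segment reporter ends, raising polymerase without NP moves the normalised ratio towards balance while lowering raw expression, especially firefly. Your quotient would reward a dose that makes the weak reporter weaker, whichever instrument reads it. Raising all four support plasmids increases raw firefly. Titrate PB1, PB2, PA and NP upwards together, keep total DNA equal with filler, and choose the dose whose co-transfected samples give the greatest rise in raw firefly over baseline.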